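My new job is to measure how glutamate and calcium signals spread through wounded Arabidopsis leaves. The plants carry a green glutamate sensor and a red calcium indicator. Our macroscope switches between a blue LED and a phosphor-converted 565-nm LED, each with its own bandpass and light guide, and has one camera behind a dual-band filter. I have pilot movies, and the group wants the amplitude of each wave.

Before trusting red amplitudes, I must check that yellow LED. It also emits near 425 nm, which its bandpass may transmit. Violet light would excite the glutamate sensor, whose fluorescence would cross the dual-band filter and dilute red ΔF/F. I cannot predict by how much. I will put a 450-nm longpass in the 565-nm excitation path and image a green-only leaf with and without it. Dimming beyond normal transmission loss means the pilot movies need repeating with the filter installed. Only then will I interpret red frames or use them for unmixing.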